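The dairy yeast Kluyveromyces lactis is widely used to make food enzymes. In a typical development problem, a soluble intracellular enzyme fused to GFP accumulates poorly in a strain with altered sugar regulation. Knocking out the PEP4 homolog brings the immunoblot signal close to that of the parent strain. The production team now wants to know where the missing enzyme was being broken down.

Locate the recovered enzyme by imaging the knockout alongside its parent with a vacuolar stain. Direct substrates should collect in the lumen. Improved yield alone cannot establish this, because protease loss might alter nutrient signals governing stability, an idea that needs testing in this host. Then examine the low-yield strain for vacuolar fluorescence and a Pep4-dependent GFP band around 27 kDa. Compare band positions with and without phosphatase to see whether rescue changes phosphorylation. Luminal buildup together with GFP release supports vacuolar breakdown, whereas cytoplasmic enzyme leaves the question open.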